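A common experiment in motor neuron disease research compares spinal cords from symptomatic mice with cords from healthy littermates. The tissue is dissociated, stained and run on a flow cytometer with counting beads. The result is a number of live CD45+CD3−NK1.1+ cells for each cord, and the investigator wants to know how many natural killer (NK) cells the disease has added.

A cytometer admits every cell that meets the gate. Microglia and macrophages are already CD45+CD3−, so only NK1.1 keeps them out. In symptomatic SOD1-G93A cord, both can carry it. Microglia also upregulate its gene, Klrb1c, suggesting real expression that Fc blocking cannot remove.

If compartment i contains Nᵢ CD3− cells, with a fraction fᵢ positive for NK1.1, the gate counts:

G = Σ Nᵢfᵢ

Thus G can rise through myeloid expansion or marker induction while NK numbers stay constant.

To separate the terms, restain and assign lineage first: CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes. Move F4/80+ candidates into the myeloid total. Measure each fᵢ against that compartment's own background. Count only nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells, using CD49a to distinguish type 1 innate lymphoid cells.

With Δ meaning diseased minus healthy, each compartment's share of the rise is Δ(Nᵢfᵢ)/ΔG. The NK share could be zero.

The evidence is limited to one model, and laboratories disagree, so check your own tissue by backgating G onto CD45 versus CX3CR1.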